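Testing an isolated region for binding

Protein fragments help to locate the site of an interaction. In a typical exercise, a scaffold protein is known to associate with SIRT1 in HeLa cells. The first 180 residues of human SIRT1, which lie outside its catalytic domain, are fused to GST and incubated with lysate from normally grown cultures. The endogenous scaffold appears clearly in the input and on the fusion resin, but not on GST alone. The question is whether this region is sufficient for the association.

The standard interpretation applies. Sirtuin pull-downs can fail when the catalytic site must recognize an acyl group that cellular enzymes have already removed, and such experiments call for treating cells with nicotinamide before harvest. This bait, however, lacks the catalytic domain and its acyl-lysine pocket, so the enzyme's preference for substrate over product plays no part. Ordinary lysate is appropriate.

Repeat the assay with equal amounts of fusion and GST, and express recovery relative to input. Reproducible enrichment shows that the region is sufficient in lysate, although another protein could bridge the contact.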